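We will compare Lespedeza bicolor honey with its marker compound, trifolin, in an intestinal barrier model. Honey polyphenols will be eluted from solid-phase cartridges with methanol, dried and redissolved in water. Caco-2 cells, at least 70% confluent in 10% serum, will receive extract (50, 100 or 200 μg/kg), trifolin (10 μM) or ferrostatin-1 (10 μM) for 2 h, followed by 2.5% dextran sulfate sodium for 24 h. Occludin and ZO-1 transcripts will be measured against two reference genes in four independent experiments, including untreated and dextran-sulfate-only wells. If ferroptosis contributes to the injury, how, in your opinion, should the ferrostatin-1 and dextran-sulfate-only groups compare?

If this comparison misled despite normal-looking controls, the likeliest hidden step would be dextran sulfate carrying over into the RNA, where it inhibits reverse transcriptase and polymerase. To create or erase a rescue, however, inhibition would have to differ between two groups given the same dose and affect the targets differently from both reference genes. Substantial inhibition would also delay reference amplification relative to untreated wells. With washed monolayers, a false difference is unlikely, and lithium chloride precipitation is available if that delay appears.

Another possibility is that cells at 70% confluence have immature junctions, so that transcript levels partly reflect cell density. This limits claims about barrier function, but both groups start alike and already express these genes. Any density preserved by preventing cell death would itself be part of the protection.

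If ferroptosis contributes, the ferrostatin-1 group should show higher normalised occludin and ZO-1 transcripts than the dextran-sulfate-only group, recovering towards untreated levels. Ferrostatin-1 at 10 μM is ample to suppress lipid peroxidation when left in during the challenge. Recovery will probably be partial, because dextran sulfate also injures cells by other routes. That result would support a ferroptotic contribution and provide a reasonable benchmark for the extract and trifolin.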